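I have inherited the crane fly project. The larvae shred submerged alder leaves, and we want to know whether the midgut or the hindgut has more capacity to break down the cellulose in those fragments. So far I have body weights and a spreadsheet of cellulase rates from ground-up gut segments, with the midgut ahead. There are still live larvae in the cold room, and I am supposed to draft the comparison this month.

I need the activity that can touch the leaves. Grinding included the wall, whose enzymes probably never reach fragments inside the peritrophic membrane. If most midgut cellulase stays with the tissue while hindgut cellulase is luminal, my ranking could be backward, however I normalize it.

I will slit fresh segments, rinse their contents into cold buffer without scraping, and assay contents and walls separately, including enzyme extracted from the leaf particles. Then I will compare luminal totals per gram of larva. The split varies among insects, so I must measure it here.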